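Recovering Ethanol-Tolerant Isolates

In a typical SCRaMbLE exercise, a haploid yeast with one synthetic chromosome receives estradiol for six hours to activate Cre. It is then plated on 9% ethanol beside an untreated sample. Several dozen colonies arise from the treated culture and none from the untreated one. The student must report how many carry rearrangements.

Counting them all may overstate the answer two- to fourfold, though the evidence for that range is limited. Treatment favors cells that escape recombination, a background the untreated plate never measures. Build in a Cre-invertible switch from URA3 to LEU2 expression, and select on ethanol plates lacking leucine. With or without the switch, genotype randomly chosen colonies. PCR spanning loxPsym sites gives a positive fraction, p, and sequencing some negatives gives their rearranged fraction, q. The overall fraction is p + (1 − p)q. Call untested colonies candidates.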